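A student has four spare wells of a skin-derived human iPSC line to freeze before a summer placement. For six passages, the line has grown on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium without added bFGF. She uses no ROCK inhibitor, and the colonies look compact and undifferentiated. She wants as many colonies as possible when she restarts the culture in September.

**How should she harvest?**

She should freeze Accutase-dissociated single cells, one well per vial. On these feeders they can yield more colonies than conventional collagenase clumps, perhaps because their numbers outweigh poor individual survival.

**Would bFGF help at thawing?**

No. It suppresses single-cell recovery in this system, so she should omit it throughout.

**How can she confirm the benefit, given limited evidence?**

She should first freeze one well each way, thaw each in triplicate, and compare undifferentiated, alkaline phosphatase-positive colonies per harvested well around day 12.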